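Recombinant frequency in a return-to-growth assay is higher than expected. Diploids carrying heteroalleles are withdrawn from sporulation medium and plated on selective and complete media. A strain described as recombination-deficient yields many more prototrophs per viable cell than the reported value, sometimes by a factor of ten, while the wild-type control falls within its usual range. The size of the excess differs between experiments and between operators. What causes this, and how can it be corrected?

The likeliest cause is prototrophs that arose mitotically before sporulation. An early event produces a jackpot that swamps a mutant's low signal but barely affects wild type. Plating at time zero is the quickest test, since a jackpot is already present then.

1. If time zero is high, start three to five cultures from fresh single colonies, keep pregrowth short, reject jackpots by a preset cutoff and subtract each culture's starting frequency.
2. If the excess appears only during sporulation, compare timing and temperature with the published protocol. Leaky mutants can accumulate recombinants during extended prophase, and some alleles are temperature sensitive. Fix the sampling times and plate immediately, because cells waiting in sporulation medium or water can continue meiosis.
3. If colonies keep appearing late or counts do not scale with dilution, suspect residual growth and recombination on the selective plates. Wash the cells, standardize plating density and score on day three.
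4. If viable counts are low or erratic, the denominator may be wrong. Sonicate briefly, use one dilution series for both media, and report prototrophs and viable cells per millilitre separately.

If the excess persists, have two operators plate the same culture alongside a spo11Δ control. Disagreement points to handling, including carryover from wild type. If they agree and only the test strain is high, genotype its prototrophs and restart from verified frozen stock.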